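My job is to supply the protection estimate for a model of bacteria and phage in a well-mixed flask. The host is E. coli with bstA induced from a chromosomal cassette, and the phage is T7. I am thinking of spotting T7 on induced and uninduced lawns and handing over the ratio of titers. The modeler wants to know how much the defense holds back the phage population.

Spot assays frequently show less protection by induced BstA in E. coli than phage growth in liquid does. My plate ratio could therefore make the modeled defense too feeble. Alongside plating, I'll induce cells at OD600 0.4 for 15 minutes, add T7 to 100–1000 PFU/mL, and shake at 37°C for 2–4 hours, shortening that if the control plateaus. After chloroform treatment, I'll titer on susceptible, defense-free cells and compare final-to-input ratios with mock-induced controls in biological triplicate. I'll hand over both labeled results and have the flask model fitted to the liquid measurements.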